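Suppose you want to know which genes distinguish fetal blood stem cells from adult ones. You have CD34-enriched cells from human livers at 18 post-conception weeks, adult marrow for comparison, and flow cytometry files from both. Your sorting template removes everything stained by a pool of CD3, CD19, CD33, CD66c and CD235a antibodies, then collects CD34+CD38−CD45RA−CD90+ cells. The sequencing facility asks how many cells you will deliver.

Before you answer, ask which cells that pool takes away. Marrow teaches us to regard CD66c as the label of a small granulocyte-committed tail. But in second-trimester liver it is spread widely across CD34+ cells, as is CD33, and either may stain a majority. You could sequence an unrepresentative remnant and call its peculiarities fetal biology.

Your pooled files cannot identify the antibody responsible, so stain a pilot with each in a separate channel. Keep your stem cell markers and add CD49f. Block Fc receptors and draw boundaries from fetal fluorescence-minus-one controls, since the tallest peak may itself be positive.

Now comes the calculation that matters most. For each donor, gate stem cells without lineage exclusion, then divide the number each antibody would remove by the total. Unless that fraction is negligible, CD66c and CD33 leave the pool, for both tissues so that the sorts match. Quote your yield from the revised gate.

The evidence for this pattern is limited and qualitative, so use your own percentages. Whether the positive cells engraft is a question for transplantation.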